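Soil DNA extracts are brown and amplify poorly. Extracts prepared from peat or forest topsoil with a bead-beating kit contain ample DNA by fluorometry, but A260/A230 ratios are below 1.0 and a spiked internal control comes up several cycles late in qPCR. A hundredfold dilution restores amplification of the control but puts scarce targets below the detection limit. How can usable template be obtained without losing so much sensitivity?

Humic substances are almost certainly inhibiting the PCR. Pass the extracts through an inhibitor-removal column, such as Zymo OneStep or DNeasy PowerClean Pro, then use an inhibitor-tolerant master mix with non-acetylated BSA at about 0.4 µg/µL final. Homemade PVPP spin columns are a cheaper alternative.

Test a few cleaned extracts neat and at 1:5 and 1:10, choosing the least dilution that brings the spiked control within about half a cycle of its value in water. Keep some original extract to check recovery, remembering that humics can distort fluorometry too.

If inhibition persists, try these in order:

- Add a magnetic bead cleanup and elute in a small volume. Ethanol precipitation helps little because humics come down with the DNA.
- Re-extract only 50 to 100 mg of soil with a kit such as PowerSoil Pro, since organic soils overload the removal chemistry. Repeat the wash until it runs colourless.
- For stubborn peat, flocculate humics with aluminium sulfate before lysis, testing several doses because excess also removes DNA.

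For the scarcest targets, pool and concentrate replicate clean extracts, recheck inhibition and run more wells, or use digital PCR, which tolerates inhibitors better. Judge success by the control and target Cq values, since guanidine carryover can keep A260/A230 low in perfectly usable DNA.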